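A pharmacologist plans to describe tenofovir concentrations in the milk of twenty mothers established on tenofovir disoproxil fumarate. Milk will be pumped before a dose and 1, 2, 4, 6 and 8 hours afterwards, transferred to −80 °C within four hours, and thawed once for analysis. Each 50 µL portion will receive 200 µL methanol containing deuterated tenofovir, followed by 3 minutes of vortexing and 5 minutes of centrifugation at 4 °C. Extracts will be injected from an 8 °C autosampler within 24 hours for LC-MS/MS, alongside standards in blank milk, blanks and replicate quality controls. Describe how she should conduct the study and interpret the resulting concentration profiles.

I first wonder whether anything could generate tenofovir after collection. Milk esterases or methanol could attack the disoproxil ester, but that prodrug is cleaved in the gut and blood, so essentially none should reach milk. Milk cells could release phosphorylated tenofovir on thawing, but their tiny volume makes a substantial contribution unlikely. Tenofovir itself has a robust carbon–phosphorus bond and should tolerate four hours' handling, one thaw and a day at 8 °C.

Could I lose it instead? It is too polar to favour cream or pump plastic. Its phosphonate can bind calcium, glass or steel, so some might follow the casein pellet or tail during chromatography. However, 80% methanol should keep these trace amounts dissolved, and milk standards undergo the same vortexing and cold spin. Losses would need to differ markedly between milks and escape internal-standard correction, which seems unlikely.

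Methanol also carries phospholipids and lactose into the extract, suppressing ionisation and possibly broadening early peaks. Carbon-bound deuterium should stay put under these conditions, so the co-eluting standard should compensate, although sensitivity still matters after fivefold dilution.

I would proceed as planned, recording dose times, mixing milk before aliquoting, using small injections and validating quantification to roughly 1 ng/mL. I expect low, fairly flat profiles, roughly a few to ten ng/mL, that reflect real milk tenofovir. She can report predose concentration, peak, peak time and 0–8 hour AUC, but not a reliable terminal half-life. At 150 mL/kg/day, infant intake would be roughly 1 µg/kg/day, and poorly absorbed.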